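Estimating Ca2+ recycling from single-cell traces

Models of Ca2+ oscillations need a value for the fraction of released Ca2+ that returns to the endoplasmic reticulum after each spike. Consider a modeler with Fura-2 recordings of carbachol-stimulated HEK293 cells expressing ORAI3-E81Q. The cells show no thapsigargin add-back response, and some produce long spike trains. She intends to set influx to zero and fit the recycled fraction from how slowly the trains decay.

Such trains probably arise when a pore mutant leaves a trickle of entry, undetected by Fura-2, that replaces lost Ca2+. Setting influx to zero credits this supply to recycling and inflates the estimate. The trickle is inferred, and outcomes vary: the related ORAI1-E106Q can spare oscillations in HEK293 cells while largely ending them in HSG salivary cells. Before fitting, record mutant cells beside ORAI triple knockouts under identical carbachol stimulation, then apply 5 µM Gd3+. If the longer trains stop, estimate recycling from the knockouts and let influx vary for the mutant.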